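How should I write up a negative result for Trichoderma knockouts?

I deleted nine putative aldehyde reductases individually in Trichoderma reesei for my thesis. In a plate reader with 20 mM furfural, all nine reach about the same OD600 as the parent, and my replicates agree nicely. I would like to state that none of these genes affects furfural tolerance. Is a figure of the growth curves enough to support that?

Your curves support only the narrower claim that you detected no difference in liquid at that dose. In Neurospora, a knockout can pass that test and still be visibly impaired on furfural agar. The evidence is slim and may not carry over to Trichoderma, but nine strains are easy to check.

Titrate the parent in both formats, starting with 0, 15, 30 and 60 mM. Retest everything at a moderate level and a high one from which the parent eventually recovers, without changing carbon source.

For agar, spot equal spore numbers from three independent preparations, always including the parent and untreated plates. Mark the colony edges over several days and fit speeds once they begin moving. Work out (knockout with furfural / knockout without) / (parent with / parent without). Look for values below one by more than the parent's replicate variation.

Report that separately from lag, endpoint inhibition and microscopic germination counts, timed to suit your species. If any defect repeats, add the gene back and test under those conditions. If neither format shows one, report no detectable sensitivity under the conditions tested.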